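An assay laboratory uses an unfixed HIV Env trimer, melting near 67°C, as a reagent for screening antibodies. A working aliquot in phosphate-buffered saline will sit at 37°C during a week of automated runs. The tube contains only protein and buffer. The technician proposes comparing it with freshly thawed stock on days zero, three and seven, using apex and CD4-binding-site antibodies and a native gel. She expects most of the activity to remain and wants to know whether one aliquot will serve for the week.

**Question 1. Is there reason to expect complete loss in the first few days?**

No. That concern arises when unfixed Env is warmed in carbomer-lecithin adjuvant, which can abolish apex and CD4-binding-site recognition together within three days despite a high melting point. Even saponin complexes cost about half over a week. This tube holds only protein and saline, so neither effect applies, and her expectation is sensible.

**Question 2. How should she collect and analyze the data?**

She should follow her proposed schedule. At matched protein concentrations within the linear range, she calculates 100 × aged response / untreated starting response for each antibody and checks that the trimer band persists. Closely spaced sampling on the first day is unnecessary.

**Question 3. What would justify using a single aliquot?**

A stable trimer in saline should keep roughly nine-tenths of its binding for a week, although constructs vary. If her readings meet the screen's tolerance and the gel agrees, she can use it as planned. There is no need to cross-link it.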